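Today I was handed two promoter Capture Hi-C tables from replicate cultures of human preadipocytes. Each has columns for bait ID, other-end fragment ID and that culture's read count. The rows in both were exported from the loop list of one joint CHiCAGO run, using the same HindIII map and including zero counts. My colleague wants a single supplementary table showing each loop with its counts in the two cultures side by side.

Before merging on fragment IDs, I should think about when that goes wrong. If replicates are called separately, sparse sampling can put the same loop on different fragments in each list. An exact join then drops shared loops. I would handle that by choosing a tolerance from nearest-call distances, starting at 20 kb, and checking the bait profiles myself, because the benefit varies between labs.

Here the loops were called once, jointly. Both exports inherit their coordinates from that one list, so no call could have shifted between them. An ordinary exact join is correct.

1. I'll check that each combination of bait ID and other-end ID appears once per table, since duplicate keys would multiply rows.
2. I'll rename the count columns by culture so that their origin stays clear.
3. I'll make a full outer join on the two IDs. I won't allow nearby matches, which could attach a neighboring fragment's count to the wrong row.
4. I'll confirm that the result has exactly the rows of the joint list, with two counts in each. Zeros were exported, so a missing value would point to an export or parsing error that I need to trace.
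5. I'll keep rows with a zero in one culture. They belong to the joint list, and a zero in a sparse library doesn't establish that the contact is absent.
6. I'll add genomic coordinates from the shared fragment map and compare a few rows with the source files.
7. I'll write a legend giving the genome build, calling threshold and library depths, and explaining that the counts refer to jointly called loops.

The two tables share all their rows by construction, so I won't present that overlap as evidence of reproducibility. Once the checks pass, I can send the merged table.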